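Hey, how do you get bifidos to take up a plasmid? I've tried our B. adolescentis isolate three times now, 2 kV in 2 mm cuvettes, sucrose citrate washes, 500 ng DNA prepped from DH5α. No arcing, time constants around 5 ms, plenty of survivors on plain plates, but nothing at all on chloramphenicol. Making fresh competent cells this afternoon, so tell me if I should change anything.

My best bet is restriction, since bifidobacteria often destroy DNA from DH5α and your pulse and survival look fine. Changing the DNA will probably matter most, so freeze spare aliquots today.

First check that the plasmid has a bifidobacterial replicon, such as pBC1 or pTB6, and a marker expressed in bifidos. Also check your chloramphenicol level. Around 2 to 5 µg/ml is usual, so use the lowest that stops untransformed cells.

This afternoon, harvest at OD 0.4 to 0.6 from medium with 0.05% cysteine, keep your washes ice cold and minimise time in air. Use 2 to 5 µg of desalted DNA, recover for three hours anaerobically in warm, prereduced medium, then plate everything and allow three to five days.

If you can, run a permissive strain such as B. breve UCC2003 alongside. Colonies there point to a barrier in your isolate, while none suggests the plasmid, selection or protocol.

Next, try plasmid from a dam/dcm-negative E. coli, which helps if your isolate attacks methylated DNA. Failing that, get its methylation motifs by PacBio or Nanopore sequencing, then remove those sites from the plasmid or prep it from E. coli expressing the isolate's methyltransferases. Some isolates remain stubborn, so a second replicon or another strain is a reasonable fallback.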